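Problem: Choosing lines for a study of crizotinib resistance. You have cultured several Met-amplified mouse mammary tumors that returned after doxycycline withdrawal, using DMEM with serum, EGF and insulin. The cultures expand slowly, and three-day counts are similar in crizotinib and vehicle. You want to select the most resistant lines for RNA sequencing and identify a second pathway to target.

Likely cause: The cells may lack Met's ligand, hepatocyte growth factor (HGF). Amplified cells can still need it despite serum, EGF and insulin. With little growth to inhibit, they look resistant, and sequencing could end up describing ligand starvation.

Remedy: Postpone sequencing and calculate vehicle doublings as log2(final count/starting count). Withdraw any resistance call whose control did not grow.

Retest for three days in vehicle, 250 ng/mL HGF, 500 nM crizotinib, and both agents, including a non-amplified line. Compare drug with vehicle at matching HGF levels. Growth that HGF stimulates and crizotinib removes indicates sensitivity. Confirm that phospho-Met rises and falls accordingly.

Also compare Met copy number in cultures and tumors by qPCR, normalized to a reference gene and normal tissue. If it has fallen, derive the lines again with HGF from the first plating, keeping a smaller unsupplemented culture. Sequence as resistant only amplified lines that keep proliferating while Met is inhibited.

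Evidence for this dependence is thin and mixed across labs, so check each line.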